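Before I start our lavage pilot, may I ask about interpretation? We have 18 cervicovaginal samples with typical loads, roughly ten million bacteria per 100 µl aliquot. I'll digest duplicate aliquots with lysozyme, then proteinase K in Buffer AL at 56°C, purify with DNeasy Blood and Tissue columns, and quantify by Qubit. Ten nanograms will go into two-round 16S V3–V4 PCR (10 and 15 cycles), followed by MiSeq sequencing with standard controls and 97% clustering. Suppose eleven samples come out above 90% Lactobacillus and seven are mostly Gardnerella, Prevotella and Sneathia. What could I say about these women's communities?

My first question is whether these reads could come from somewhere other than the women. Extraction kits and PCR reagents carry bacterial DNA, which can dominate sparse samples. Here, though, each aliquot holds about ten million bacteria, against a rough reagent background of hundreds to thousands of genome equivalents. Even with mediocre recovery, that is around a tenth of a percent or less. Much of the 10 ng measured by Qubit may be human, but it should still contain ample bacterial template for 25 total cycles. Gardnerella, Prevotella and Sneathia together are also a characteristic vaginal assemblage, unlike the usual reagent contaminants. Background might add a few rare OTUs, but it couldn't plausibly create this split.

Next I wonder about uneven lysis. Lactobacilli have thick walls, and without bead beating some may yield DNA less readily than Prevotella. That can shift percentages, but turning a 90% Lactobacillus community into one reading 20% would take about a 36-fold recovery bias. That is unlikely after lysozyme and proteinase K, particularly when the same method returns abundant Lactobacillus from eleven samples.

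So I'd say that, at sampling, eleven women had Lactobacillus-dominated communities and seven had mixed, anaerobe-rich communities consistent with community state type IV, the pattern associated with bacterial vaginosis. I'd treat the percentages as approximate relative abundances. I wouldn't diagnose vaginosis without Nugent or Amsel criteria, and I'd check the underlying sequences before naming Lactobacillus species, since 97% clusters can merge close relatives. The division into two broad community types is a sound reading of this pilot.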